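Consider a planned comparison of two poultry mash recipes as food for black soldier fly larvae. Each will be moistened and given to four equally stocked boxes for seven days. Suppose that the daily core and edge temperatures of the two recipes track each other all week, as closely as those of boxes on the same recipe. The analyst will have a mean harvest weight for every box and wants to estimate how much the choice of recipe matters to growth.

Write a box's mean weight as W = g(F, T) + e, where F is the feed, T is the temperature history and e is box-to-box noise. The expected difference between recipes A and B is then g(A, T_A) − g(B, T_B).

Adding and subtracting g(B, T_A) splits this into two terms:

[g(A, T_A) − g(B, T_A)] + [g(B, T_A) − g(B, T_B)].

The first compares feeds under one temperature history. The second is the contribution of differing histories. That second term is a concern with pairs such as spent grain and chicken feed, whose cores can lie over 20 °C apart mid-rearing despite agreeing at harvest.

Here the histories agree on every day, to within replicate scatter. Thus T_A is effectively T_B, and the second term drops out, whatever the shape of g and even if both recipes warm up.

Calculate D, the difference between the recipe means, with standard error SE = √(s_A²/4 + s_B²/4), where each s is the standard deviation among boxes. The pooled 95 per cent interval is D ± 2.45 × SE, on six degrees of freedom. Report that interval and attribute a clear gap to the feeds.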